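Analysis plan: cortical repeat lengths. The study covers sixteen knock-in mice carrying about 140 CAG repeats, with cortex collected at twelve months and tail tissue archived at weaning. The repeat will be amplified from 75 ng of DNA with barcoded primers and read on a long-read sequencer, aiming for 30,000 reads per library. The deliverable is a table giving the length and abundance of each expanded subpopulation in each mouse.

The unit of technical replication will be the independent PCR. Although each tube receives about 10,000 genomes, far fewer long templates may amplify, and local peaks can change position and height between reactions. Deeper sequencing only describes one tube's products more precisely. Evidence for this variability is limited and comes from capillary traces, so we will measure it on our platform.

1. We will run eight separately barcoded PCRs on each of three representative samples. One library will also be resequenced to isolate instrument noise.
2. Every mouse will receive at least four PCRs from genomic DNA, each with its own barcode. This starting number will rise to n = (s/d)² where needed, with s the pilot standard deviation of peak position or height and d the desired standard error.
3. Weaning tail DNA will define each animal's inherited length and baseline peak width. Neighboring lengths within a stutter cluster will not count as separate populations.
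4. Each reaction's length histogram will be normalized to its total reads. Gaussians will be added until they explain about 98% of the area.
5. Components will be matched across reactions within a tolerance well below their spacing. The table will give mean position, height and area, the standard deviation of each, and the number of reactions showing the peak.
6. Peaks that appear inconsistently or disappear from the averaged histogram will be flagged. Where few survive, we will report the averaged distribution and expanded fraction.
7. A subset will be repeated with 225 ng of DNA. Real peaks should hold their positions, while sampling bumps should move or flatten.
8. Known mixtures of two repeat lengths will show how far longer alleles are undercounted.

A pattern shared across the cohort will not be accepted as confirmation of any one animal's peak.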